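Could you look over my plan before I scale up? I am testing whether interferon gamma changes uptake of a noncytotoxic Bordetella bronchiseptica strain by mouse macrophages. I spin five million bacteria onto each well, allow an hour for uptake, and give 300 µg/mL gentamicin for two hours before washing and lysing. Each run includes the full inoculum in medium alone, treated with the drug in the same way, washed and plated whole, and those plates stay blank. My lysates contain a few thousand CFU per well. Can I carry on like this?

Yes, keep your protocol. These counts become misleading when bacteria outside the cells outlast the antibiotic and get scored as internalized. That is chiefly a worry when a cytotoxic strain forces you to cut treatment to 30 minutes. B. bronchiseptica can then require around 1 mg/mL, ten times the customary enteric dose, and centrifugation has to go because it hastens macrophage damage.

Your blank plates settle the matter. They show that your dose, given for two hours, reduces the entire inoculum to undetectable numbers, far below the thousands you recover from cells. Extra drug would gain you nothing and might reach internalized bacteria. Your strain is also noncytotoxic, so the spin can stay.

Run treated and untreated macrophages side by side at equal cell numbers, and plate dilutions of the inoculum each day. For every well, calculate percent recovery as 100 × recovered CFU / input CFU. Then compare the two conditions across independent experiments, keeping the medium-only sample in each run as you do now.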